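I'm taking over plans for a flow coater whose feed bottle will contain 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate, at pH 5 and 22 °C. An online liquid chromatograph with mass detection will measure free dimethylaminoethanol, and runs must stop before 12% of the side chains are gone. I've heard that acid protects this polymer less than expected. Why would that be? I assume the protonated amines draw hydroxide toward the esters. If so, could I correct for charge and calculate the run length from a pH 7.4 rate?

The effect is real. In deuterated phosphate saline at this temperature, the copolymer hydrolyzes about ten times more slowly at pH 5 than at 7.4, where simple base catalysis predicts 250 times. The reason has not been established, though. My charge explanation is a guess, and I can't build a correction on it. I'll plan for the same weak protection in our feed and measure the rate there.

I also have to allow for hydrolysis starting quickly and then slowing. That probably comes from newly formed carboxylates repelling hydroxide, but explaining the slowdown over time doesn't explain the pH shortfall. In practice it means that an average over a long run would understate the early loss.

First I'll calibrate the detector with dimethylaminoethanol standards in the feed buffer and determine its error. Then I'll fill the bottle with freshly dissolved polymer at pH 5 and 22 °C. I'll sample immediately, every few hours on the first day, and daily for the rest of the week. I'll log pH alongside, and start over with stronger buffer if it shifts.

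Dividing the free amino alcohol concentration by the starting concentration of amine side chains gives x. On a plot of −ln(1 − x) against time, I'll place a breakpoint t1 near one day and fit k1 before it and k2 after it.

My allowance corresponds to B = −ln(1 − 0.12) = 0.128, so the conservative run length is B/k1. If B exceeds k1·t1, I can extend that to t1 + (B − k1·t1)/k2. The clock starts when the powder dissolves.

Finally, I'll keep a new bottle for the whole proposed run, checking pH and loss at the beginning and end. With stable pH and a loss that clears 12% by more than the assay error, I'll approve that run length. With less margin, I'll change the bottle sooner.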